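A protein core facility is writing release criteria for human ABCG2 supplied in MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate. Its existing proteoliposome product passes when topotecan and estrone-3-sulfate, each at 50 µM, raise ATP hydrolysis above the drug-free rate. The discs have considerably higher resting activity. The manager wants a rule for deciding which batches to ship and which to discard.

1. Can the existing rule be reused?

No, it would reject healthy discs. Their empty cycle outruns the topotecan-loaded cycle, probably because this transported substrate slows closure, so topotecan lowers activity.

2. Should stimulation be dropped as a requirement?

No. High resting activity still leaves room for the smaller estrone-3-sulfate to stimulate.

3. Which batches should ship?

Ship those in which estrone-3-sulfate raises activity and a known inhibitor suppresses it, accepting a decrease with topotecan. Because supporting evidence is sparse, titrate both substrates across independent batches before fixing numerical limits.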